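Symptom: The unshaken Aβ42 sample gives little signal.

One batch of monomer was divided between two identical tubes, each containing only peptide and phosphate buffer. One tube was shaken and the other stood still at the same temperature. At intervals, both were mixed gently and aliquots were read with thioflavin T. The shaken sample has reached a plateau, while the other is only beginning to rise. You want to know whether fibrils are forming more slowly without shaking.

Yes, that is the appropriate reading. Low fluorescence can conceal abundant fibrils when an additive such as amphipol is present, possibly because it coats them and excludes the dye. Such mixtures need imaging before inhibition is claimed. Your tubes hold only peptide and the same buffer, so there is no additive to block binding. Proceed as usual: subtract the dye blank, follow both samples to their plateaus, and compare the times to half-maximal signal across replicates. Report a longer half-time as slower fibril formation.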